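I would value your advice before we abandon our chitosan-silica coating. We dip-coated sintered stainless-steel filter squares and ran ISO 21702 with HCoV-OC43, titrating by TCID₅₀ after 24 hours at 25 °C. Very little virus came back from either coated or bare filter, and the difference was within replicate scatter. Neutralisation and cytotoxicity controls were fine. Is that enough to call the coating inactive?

No, because bare steel filter can itself lower recoverable OC43 by roughly four to five log over a wet day, masking an active coating. Repeat with three sterile plastic dishes inoculated, covered, incubated and recovered identically. The log drop from time zero to plastic is natural decay, and any further drop to bare filter is the steel's doing. If the steel is active, dry 75 µL on each surface, uncovered in a safety cabinet for about three hours, and titrate. Filters may differ, so confirm that bare steel now matches plastic before crediting bare minus coated to your coating.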